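At −70 mV, gadolinium may remove less current than expected from a neuron bathed in low calcium and magnesium. It blocks a sodium leak, but probably an opposing current too, so the leak looks misleadingly small.

In yeast, guanidine is used to inhibit the chaperone Hsp104. At room temperature the customary dose can also stop growth, possibly by disturbing sterol synthesis, making Hsp104 look essential. Each time, two effects get recorded under one name.

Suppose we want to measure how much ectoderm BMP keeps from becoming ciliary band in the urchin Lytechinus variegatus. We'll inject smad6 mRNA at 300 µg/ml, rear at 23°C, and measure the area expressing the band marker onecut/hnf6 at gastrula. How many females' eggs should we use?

Every replicate would rely on one inhibitor at one dose. If that dose reaches a second process controlling the same outcome, replication repeats the error. Here the candidate is Nodal, which uses related Smads and represses band identity ventrally, as BMP does dorsally. We could credit BMP with the entire ventral territory.

In Paracentrotus lividus, Smad6 is BMP-selective below about 180 µg/ml. Above about 220, it also suppresses Nodal targets, and onecut/hnf6 fills the ectoderm. Our species may differ, so spend the first spawning on a series extending well to either side. Stain for dorsal msx and, at swimming blastula, the Nodal target chordin. Choose a dose that removes msx but keeps chordin, then set the number of females from the variation at that dose.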